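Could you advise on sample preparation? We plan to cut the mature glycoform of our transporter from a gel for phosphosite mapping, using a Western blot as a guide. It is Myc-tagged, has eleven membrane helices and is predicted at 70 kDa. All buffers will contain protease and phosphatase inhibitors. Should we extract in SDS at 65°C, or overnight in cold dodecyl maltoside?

Most people would fear enzyme damage overnight, but your inhibitors address that. I'd look instead at the energetic treatment preceding identification, since it can generate convincing relatives of the molecule you want. In mass spectrometry, one-sugar surfactants can appear to have two, probably by picking up sugar in the instrument.

Your false relative would be an aggregate. Direct SDS extraction at just 65°C can put most of a multipass protein in a sharp band about 25% above the monomer, where a glycoform seems to belong. You'd excise that and discard the glycosylated monomer, which can run below prediction.

Take the cold route, with 1% dodecyl maltoside on pelleted membranes at 4°C. Clarify, then denature overnight in reducing sample buffer at room temperature. Before cutting, blot this beside a heated SDS extract, and avoid bands that harsh treatment builds up at the cost of lower ones.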